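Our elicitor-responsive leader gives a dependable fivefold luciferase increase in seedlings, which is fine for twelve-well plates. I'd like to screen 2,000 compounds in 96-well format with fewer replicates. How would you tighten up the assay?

Fivefold is usually enough, so I'd concentrate on reducing variation between seedlings, chiefly by normalising each well to its own baseline.

1. Use one homozygous seed batch, stratify for two to three days, and grow one seedling per well in 100 to 150 µl of half-strength MS in white plates for five to seven days.
2. Assuming firefly luciferase, add 0.5 to 1 mM luciferin the evening before, so that accumulated signal settles.
3. Read the baseline, add compounds at 10 to 20 µM with matched DMSO at 0.5% or less, and read again after an hour to catch direct effects.
4. Add elicitor at roughly its EC80 for inhibitors, or its EC20 to EC50 for enhancers. Read through the peak at a consistent time of day, after several minutes in darkness to let chlorophyll afterglow fade.
5. Include eight mock and eight elicited controls per plate, and use clear seals to limit evaporation.

First run control plates on three days. A Z' above 0.5 supports single wells, making 25 plates. Between about 0.2 and 0.5, run duplicates on separate plates. Below that, try three seedlings per well.

If background still limits you and your leader switches between two closely spaced ATGs, keep the first out of frame with luciferase, and combine a strong Kozak context there with about 15 extra nucleotides between them to curb leaky scanning. This may not suit every leader, so check that induction survives before making new lines.

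Retest hits as dose responses, alongside a control leader driven by the same promoter, because luciferase inhibitors, general translation inhibitors and toxic compounds will all look like hits.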